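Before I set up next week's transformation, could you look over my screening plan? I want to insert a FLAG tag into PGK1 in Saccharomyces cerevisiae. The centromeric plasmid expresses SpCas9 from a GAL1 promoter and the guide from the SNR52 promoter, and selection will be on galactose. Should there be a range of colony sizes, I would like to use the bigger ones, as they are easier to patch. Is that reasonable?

It is. Big colonies are a problem when SpCas9 and the guide each have a GAL1 promoter, since those repeats recombine and delete Cas9 without removing the marker. Your guide runs from SNR52, leaving only one GAL1 copy and no such pair. This design also produces mixed sizes, but large and small colonies show no clear difference in editing, so you gain nothing by seeking out small ones. Patch whichever well-separated colonies are convenient, including the big ones, then screen by PCR across the tagging site and sequence the positives.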